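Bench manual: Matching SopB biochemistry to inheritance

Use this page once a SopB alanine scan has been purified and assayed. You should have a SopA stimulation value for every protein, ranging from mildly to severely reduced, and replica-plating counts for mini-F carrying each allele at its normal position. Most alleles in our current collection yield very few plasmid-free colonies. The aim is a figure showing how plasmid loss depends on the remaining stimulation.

The usual figure plots native-locus loss alone, but genes adjacent to sopC can give near-normal stability despite large defects, flattening the curve. Add a two-plasmid series.

1. Clone each sopAB operon under the lac promoter on pSC101, and pair it with a sopC plasmid lacking sopAB and killing genes. This separation can enlarge slight effects to a hundredfold or more, though evidence covers few alleles.
2. Use minimal glycerol medium and a host lacking Lac repressor. Confirm that wild type stabilizes fully and empty vector does not, adjusting expression as needed, because a narrow window compresses differences.
3. Maintain selection for pSC101 only, leaving the other plasmid free to disappear. Begin sampling within a few generations.
4. Convert retaining fractions over n generations to L = 1 − (Fₙ/F₀)^(1/n), so different intervals are comparable.
5. Exclude other explanations by checking abundance, copy number, self-association and binding to DNA and SopA.
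6. Graph L(mutant)/L(wild type) against wild-type/mutant stimulation, marking the partition-free limit. Show both series, because one reveals natural tolerance and the other orders alleles under sensitized conditions.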